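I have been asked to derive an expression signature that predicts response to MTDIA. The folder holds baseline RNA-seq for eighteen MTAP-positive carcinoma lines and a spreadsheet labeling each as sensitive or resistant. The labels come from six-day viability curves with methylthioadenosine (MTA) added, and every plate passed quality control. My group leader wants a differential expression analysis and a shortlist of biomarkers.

An MTAP inhibitor's IC50 can fall a thousandfold with continued exposure, so a line that is flat on day 6 may respond at nanomolar doses on day 12. With these labels, my signature could describe response speed while claiming to predict resistance. Plate quality cannot rule that out.

Before fitting anything, I need the "resistant" lines retested for at least 12 days. I will request a broad titration from about 1 nM at 0, 10 and 20 µM MTA, with medium and compounds renewed every other day. Cultures should be counted and expanded every fourth day. After adjusting for discarded cells, I will take the IC50 as the dose that halves the count relative to the corresponding MTA-only culture. Falling values need more time, and erratic ones need repeating.

Only lines that never respond will enter my resistant class. Late responders, which may temporarily compensate by raising MTAP, count as sensitive. Since the schedule comes from just a few prostate lines, I will check that our values level off before freezing the labels.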